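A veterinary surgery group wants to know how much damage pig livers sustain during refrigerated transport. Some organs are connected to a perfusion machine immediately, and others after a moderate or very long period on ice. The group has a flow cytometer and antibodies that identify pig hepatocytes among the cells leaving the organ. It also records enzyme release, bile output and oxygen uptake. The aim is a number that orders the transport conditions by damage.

The usual choice is to count hepatocytes in the first washout, but this can put severe injury below moderate injury. To see why, consider what a count requires. A hepatocyte must detach, remain whole and leave the organ while you are collecting. The count therefore equals the release rate of intact cells summed over the collection window.

A brief window represents total shedding only if all livers shed on a similar schedule. Severely injured rat livers yield their intact hepatocytes late, so their opening share can be several times lower than after moderate injury. The mechanism is unsettled, but the remedy follows directly: widen the window by letting cells accumulate.

Divert the washout, recirculate for three hours under fixed pressure limits, and sample the mixed reservoir before any fresh flush. Calculate 100 × intact hepatocytes / all nucleated cells, and report absolute counts alongside.

The evidence is limited to rats and supports only group rankings. For pigs, first test initial, recirculated and final fractions from fresh, moderately injured and severely injured organs, and adopt a fraction that orders all three correctly.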